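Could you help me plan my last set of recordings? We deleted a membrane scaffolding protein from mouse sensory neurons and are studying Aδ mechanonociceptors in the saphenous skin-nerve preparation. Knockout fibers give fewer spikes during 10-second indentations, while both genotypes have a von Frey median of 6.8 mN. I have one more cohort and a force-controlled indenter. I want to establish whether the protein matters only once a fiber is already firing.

Spend the cohort on a finer measurement of threshold. If your next filament down is 4 mN, everything between 4 and 6.8 mN receives the same score, so knockouts could need half again as much force without moving your median.

1. Center the indenter on each unit's most responsive point. Pilot a continuous, feedback-controlled ramp of 0 to 100 mN in 10 seconds, slowing it if spikes begin almost at once.
2. Fix the speed and tip for both genotypes, and read the force at the first evoked spike. Record silent units as above the maximum.
3. Run your sustained indentations separately.
4. Estimate the knockout-to-control threshold ratio and its confidence interval, leaving out the old filament values. Your hypothesis requires an interval that rules out a biologically important rise.
5. Plot spikes against force minus each unit's threshold. If the genotypes converge, a threshold shift probably explains the deficit. A shallower knockout slope suggests lower gain.

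Take filament readings from these units too. Support for the ramp's greater sensitivity is only indirect, and paired readings will let you check it.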